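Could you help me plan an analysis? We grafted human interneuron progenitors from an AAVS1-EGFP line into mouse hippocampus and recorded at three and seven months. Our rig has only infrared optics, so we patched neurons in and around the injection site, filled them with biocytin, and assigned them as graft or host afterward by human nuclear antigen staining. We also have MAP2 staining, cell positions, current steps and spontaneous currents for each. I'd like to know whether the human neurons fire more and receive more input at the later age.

Start by grouping all confirmed human neurons by mouse, and compare the two ages with the animal as your unit of replication. Cells from one graft share a host and a surgery, so treating them as independent would overstate your certainty.

With a line like yours, sampling becomes a concern when fluorescence decides which cells get patched. EGFP can be silenced as neurons differentiate, potentially removing the most mature cells from view. You chose cells under infrared optics and identified them with a human marker, so EGFP had no influence on inclusion. The standard analysis applies.

1. Keep the filled cells that are positive for both human nuclear antigen and MAP2. Apply the same limits for access resistance and recording stability at both ages, and report how many cells were excluded.

2. Code the files so that whoever analyzes them does not know the graft age.

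3. From the current steps, extract resting potential, input resistance, spike width and maximum firing rate. Define repetitive firing before you look at the groups.

4. Detect spontaneous currents using the same settings and recording duration throughout. Measure frequency and amplitude, and divide the number of human neurons with events by the number tested in each mouse.

5. Compare ages using those per-mouse summaries, or a mixed model with mouse as a random effect. Show every animal, and give differences with confidence intervals.

6. Use your position records to check that the graft core and the surrounding tissue are similarly represented at both ages.

If firing and input rise, you can report that the grafted neurons in the sampled region matured over that interval. If they remain low, take that at face value too, as human neurons develop slowly. Describe the currents simply as synaptic input, because they could come from either host cells or other grafted cells.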